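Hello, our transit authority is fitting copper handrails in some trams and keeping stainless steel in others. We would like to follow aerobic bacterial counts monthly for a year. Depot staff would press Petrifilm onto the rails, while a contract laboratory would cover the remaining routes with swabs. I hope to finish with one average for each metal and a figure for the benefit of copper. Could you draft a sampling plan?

A colony count from copper can depend heavily on how the cells were collected. On copper inoculated with certain Staphylococcus aureus and Pseudomonas aeruginosa strains, pressed Petrifilm tends to give hundreds of times more colonies than swabbing, although high counts on steel nearly coincide. The mixed flora on a working handrail may or may not follow suit, but allow for it. Otherwise, your estimate of copper's benefit could largely reflect which team visited which tram.

1. Settle on one method for both teams and the whole year. It is not known which gives the truer count, so choose on practical grounds. Swabs suit curved rails and let you dilute heavy loads.

2. Fix the sampled area, swab type, eluent, delay before plating and incubation conditions. Sample both metals on comparable routes, at the same interval after cleaning.

3. Write the method beside every count. Enter samples without colonies as below detection, with the limit.

4. Calculate log10(steel count per cm²/copper count per cm²) within that method. If copper is below detection, use the limit and give the reduction as a minimum.

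5. To check method dependence, take spare rail material into the laboratory. Apply one inoculum, adjusted to give dozens of colonies per contact film, to at least three copper areas per method. Include similarly countable steel controls.

6. After a fixed exposure, press Petrifilm onto one set. Swab the other and immediately plate all the liquid on Petrifilm. If the steel counts disagree, fix your technique first. Agreement on copper clears only that material, inoculum and exposure time, so it would not justify merging tram data.

7. Keep any film counts from the trams in a separate series. Do not convert them, because the ratio on inoculated copper can change by orders of magnitude within half an hour.

For your survey, issue the depot staff with the contractor's swab kit and protocol, and base both annual averages on swabs alone.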